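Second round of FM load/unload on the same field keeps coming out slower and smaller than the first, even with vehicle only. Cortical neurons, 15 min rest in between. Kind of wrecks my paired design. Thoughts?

I'd suspect photodamage from round one, since illuminated FM dye is phototoxic. Run both rounds on a sister coverslip, imaging only the second.

1. If that rescues it, cut the light exposure severalfold, bin the camera and image every two to three seconds.

2. If not, suspect rundown. Check temperature and osmolarity, include 10 µM CNQX and 50 µM APV, and replace high potassium with about 600 pulses at 10 Hz. Try resting for 25 minutes.

3. If the baseline starts higher, suspect residual dye. Add a brief ADVASEP-7 wash and measure each round against its own fully unloaded image.

A modest, reproducible decline needn't wreck the design. Compare the ratio of round two to round one between drug and interleaved vehicle coverslips, or fall back on single rounds in sister coverslips.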